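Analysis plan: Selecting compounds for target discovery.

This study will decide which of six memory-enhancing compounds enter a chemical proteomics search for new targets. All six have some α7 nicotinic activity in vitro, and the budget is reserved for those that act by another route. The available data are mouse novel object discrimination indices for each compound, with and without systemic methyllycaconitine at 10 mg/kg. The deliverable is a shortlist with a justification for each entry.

No compound will be shortlisted merely for resisting methyllycaconitine, since this dose may occupy under a fifth of brain α7 receptors. Such compounds will be coded as unresolved, while blocked compounds will count as supporting α7. Because published experience is inconsistent, we will measure forebrain occupancy by radioligand binding in satellite mice and adopt a blocker that nearly saturates the receptor. Our first candidate is NS-6740, with about 98% expected at 10 mg/kg subcutaneously. Unresolved compounds will be retested at low effective doses and advanced only if their benefit survives verified blockade.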